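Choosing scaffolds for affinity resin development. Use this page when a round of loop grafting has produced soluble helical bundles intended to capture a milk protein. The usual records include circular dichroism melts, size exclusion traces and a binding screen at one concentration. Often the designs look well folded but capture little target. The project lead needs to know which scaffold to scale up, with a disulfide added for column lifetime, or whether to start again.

1. Postpone that decision until crosslinked versions have been assayed. A bundle melting near 70°C can still hold its loop badly, so its affinity may understate the finished ligand's more than tenfold.
2. Mutate the contacts missing from the graft in the natural binder. Its remaining affinity sets a fair goal, and designs already there have less to gain.
3. Search each whole bundle for interhelical pairs with Cβ atoms about 3.5–4.5 Å apart and χ3 near ±90°. Leave contact and loop-shaping residues alone, since binding depends on them.
4. Make one pair joining the far ends of the loop-bearing helices, one near the junctions, and one linking the loop to the remaining helix. The remote pair can win, probably because stiff helices transmit the constraint. Evidence is too slight to favor it automatically.
5. Titrate all monomeric variants beside their parents, scouting from 5 nM to 50 µM before running individual twofold series. One shared narrow range can hide large gains.
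6. Base scale-up on KD and off-rate, because heat resistance does not establish binding geometry.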